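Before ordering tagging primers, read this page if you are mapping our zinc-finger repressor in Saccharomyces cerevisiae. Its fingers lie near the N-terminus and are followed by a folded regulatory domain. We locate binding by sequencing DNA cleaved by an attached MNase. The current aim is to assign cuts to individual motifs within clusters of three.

Use the established linker of about 33 residues, even when you want tighter cuts.

1. Leave the epitope and cloning residues in. The regulatory domain may hold MNase far from DNA, where a shorter tether could give no cleavage.
2. Consider an N-terminal fusion for a different pattern. Changing ends can shift cuts, whereas trimming often sharpens nothing.
3. Verify calcium-dependent DNA smearing before making derivatives, since healthy cells do not prove reach.
4. Build short versions only alongside the long one. Some work, and 33 is a thinly tested default with no established optimum.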